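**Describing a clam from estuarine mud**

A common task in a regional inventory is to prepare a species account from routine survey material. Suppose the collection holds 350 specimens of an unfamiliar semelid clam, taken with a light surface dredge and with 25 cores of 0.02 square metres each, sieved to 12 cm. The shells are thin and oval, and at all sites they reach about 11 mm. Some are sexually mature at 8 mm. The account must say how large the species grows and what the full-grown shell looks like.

First establish whether the equipment could have caught a bigger animal. A surface dredge covers ground without depth, while a corer reaches some depth over very little ground. Large individuals that are deeply buried, uncommon or clustered can elude both at every site. Maturity offers no safeguard, because a breeding bivalve may still grow considerably and alter its outline.

1. **Separate the records by gear.** Beside each size range, enter penetration, sieving depth and area.
2. **Search deep, bulky samples.** This step does most to decide the question. Examine hauls that brought up plenty of mud, borrow earlier collections from the estuary, and reopen jars of larger, supposedly different species. When coring again, sieve the lower layers apart from the upper ones.
3. **Quantify the absence.** When cores totalling A square metres contain no large clams, densities up to roughly 3/A remain compatible with the result at 95% confidence. Half a square metre thus leaves room for six per square metre. Patchy populations could be denser, and mud below 12 cm has not been assessed.
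4. **Follow shape through growth.** Lay the shells out from smallest to largest and chart proportions against length. Regard the form as unfinished if it has not levelled off.
5. **Confirm identity across sizes.** Use the dimensions and sculpture of the prodissoconch, the larval shell retained at the beak, or use DNA.
6. **Match the wording to the material.** Where deep samples are unavailable, write: "The available shells measure up to 11 mm, with maturity observed at 8 mm. The equipment may not have recovered the largest animals, so the size and appearance of full-grown shells remain open."

Many clams are truly small. Agreement from deep, large-volume sampling supports that conclusion, whereas extra shallow samples add little. The practice described here derives from a handful of observations on deep-sea thyasirids, whose explanation is untested. Mention larger adults as something to look for, and do not estimate a size for them.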